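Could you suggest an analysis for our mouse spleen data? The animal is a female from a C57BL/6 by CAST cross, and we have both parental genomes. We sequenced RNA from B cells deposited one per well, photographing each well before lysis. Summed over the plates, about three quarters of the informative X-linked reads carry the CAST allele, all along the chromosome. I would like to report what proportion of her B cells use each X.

You can get that proportion by counting cells.

An X-linked ratio needs more caution when it comes from unphased bulk RNA with variants called from the reads. Some such libraries are imbalanced on autosomes too, possibly because they contain material from several individuals, so they need an autosomal control before the ratio can stand for cells. Your libraries each hold one photographed cell, and both haplotypes are known. You observe the active X cell by cell, so that ambiguity does not arise.

1. Apply your normal quality filters, removing empty wells, doublets and poorly covered cells.
2. Align to a reference masked at the strain SNPs to limit mapping bias.
3. Sum the reads from each parental X within each cell, leaving out Xist, known escape genes and the pseudoautosomal region.
4. Assign each cell to the X that clearly dominates, and record how many remain ambiguous.
5. Divide the CAST-active cells by all assigned cells, and give a binomial confidence interval.

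Report this as the X-inactivation ratio of her sampled B cells.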